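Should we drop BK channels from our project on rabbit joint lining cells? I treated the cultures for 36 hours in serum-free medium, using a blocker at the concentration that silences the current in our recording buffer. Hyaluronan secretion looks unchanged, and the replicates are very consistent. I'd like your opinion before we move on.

Keep them until you know the channels were blocked. Culture medium, even without serum, can quickly weaken a drug that works in buffer, and too little is known to predict by how much. Incubate your dose and multiples up to several tens in that medium, both for 15 minutes and for 36 hours with cells. Patch BK-expressing cells and measure the percentage of current each sample removes relative to drug-free medium. If your dose still blocks strongly, your negative result stands. Otherwise, retest secretion up to a dose that does, checking specificity in BK-negative cells with related channels.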